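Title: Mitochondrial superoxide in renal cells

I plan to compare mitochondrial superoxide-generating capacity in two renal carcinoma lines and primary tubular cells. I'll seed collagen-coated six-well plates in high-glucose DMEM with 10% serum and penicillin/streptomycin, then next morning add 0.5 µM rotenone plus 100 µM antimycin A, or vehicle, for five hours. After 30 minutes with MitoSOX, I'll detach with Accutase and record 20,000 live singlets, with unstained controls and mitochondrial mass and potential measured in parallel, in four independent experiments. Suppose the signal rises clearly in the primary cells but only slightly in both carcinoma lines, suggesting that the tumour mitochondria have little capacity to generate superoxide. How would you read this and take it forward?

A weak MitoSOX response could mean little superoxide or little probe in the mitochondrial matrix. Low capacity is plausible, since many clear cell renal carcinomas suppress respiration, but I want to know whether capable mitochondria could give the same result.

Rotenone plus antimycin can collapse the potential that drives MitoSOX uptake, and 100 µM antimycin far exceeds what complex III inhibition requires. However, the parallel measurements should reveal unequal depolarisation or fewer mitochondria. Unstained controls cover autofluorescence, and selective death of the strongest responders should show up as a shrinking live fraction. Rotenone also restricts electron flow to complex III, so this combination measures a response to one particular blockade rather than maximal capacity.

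Is that blockade an equal challenge in this medium? Tubular cells rely heavily on respiration, whereas glycolytic carcinoma cells in high-glucose DMEM can keep making ATP, along with NADPH for antioxidant defence. Glucose could therefore shelter the tumour lines for five hours and keep their signal low despite capable mitochondria. Evidence for such masking is mixed, so it needs testing in these cells.

I would withhold the claim of low capacity and compare vehicle and inhibitors, each with and without glucose, in all three cultures, using dialysed serum throughout. Starvation can itself kill, so I would shorten treatment across the arms if viability falls. A large inhibitor response appearing only without glucose would mean that the medium had hidden the capacity.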